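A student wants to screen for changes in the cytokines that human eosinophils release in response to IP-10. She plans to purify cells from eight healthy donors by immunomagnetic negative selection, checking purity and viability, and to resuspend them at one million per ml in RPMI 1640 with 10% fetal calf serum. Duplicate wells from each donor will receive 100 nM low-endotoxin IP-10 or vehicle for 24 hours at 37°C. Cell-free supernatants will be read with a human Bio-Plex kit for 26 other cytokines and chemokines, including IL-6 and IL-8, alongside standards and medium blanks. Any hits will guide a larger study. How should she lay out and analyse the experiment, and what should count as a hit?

I'll start with the amounts. A 200 µl well holds 200,000 cells, so four wells need 0.8 million per donor. At roughly 100,000 to 200,000 eosinophils per ml of blood, 40 ml should suffice after losses. So few non-dividing cells won't exhaust the medium in a day. IP-10 at 100 nM is about 0.9 µg/ml, or 60 million molecules per cell, so uptake shouldn't deplete it either.

Will the cells last? Eosinophils without IL-5 die over a few days, but I'd expect most to be alive at 24 hours, while release takes minutes to hours. An endpoint viability count in both arms would reveal any difference large enough to matter.

I also wonder about contaminating cells. At 1%, monocytes would need a hundred times the output per cell to match the eosinophils. That is possible for IL-6 or IL-8 after strong stimulation, but low-endotoxin IP-10 and paired controls make it an unlikely source of hits. I'd aim for at least 98% purity.

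Could the stimulus disturb the assay? Cross-reactivity of just 0.001% would read as about 9 pg/ml. Antibody pairs designed to share a panel with IP-10 should discriminate well, and a cell-free IP-10 well checks this cheaply.

I'd go ahead as planned. The 32 supernatants, 16 standard wells made in culture medium, and blanks fit on one plate, with each donor's conditions together. She should average the duplicates and analyse the eight paired log ratios by t-test, applying Benjamini–Hochberg correction. Analytes mostly below quantification in both arms should be reported as unmeasurable, those detectable in only one arm listed separately, and any above range diluted and rerun. I'd define a hit beforehand as at least a 1.5-fold change, in the same direction in at least six donors, at a 10% false discovery rate and clearly above the cell-free signal.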